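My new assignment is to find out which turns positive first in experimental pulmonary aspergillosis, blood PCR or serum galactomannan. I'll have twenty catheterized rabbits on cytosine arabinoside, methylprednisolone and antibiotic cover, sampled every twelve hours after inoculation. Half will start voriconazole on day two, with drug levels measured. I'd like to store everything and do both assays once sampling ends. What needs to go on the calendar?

Above all, I must read each rabbit's galactomannan result before inoculating it. With this preparation, some rabbits are above an index of 3 before they meet the fungus, and they never move. Such an animal has no time to first positivity, and if I missed its baseline, galactomannan would seem to win at the first bleed. I have only anecdote to size the risk, but up to about a third of the galactomannan data could go.

The signal is probably false. It might come with the animal, or it might arise from antibiotics, catheter fluids or dietary galactomannan crossing the gut during immunosuppression. I therefore need two checks.

1. I'll assay every rabbit on delivery and repeat any positive during acclimatization.
2. I'll assay again after preparation and read the plate before allocation. Anything above 3 is out. Weaker positives get retested, because the best cutoff hasn't been worked out.
3. For rabbits persistently positive from delivery, I'll try screened reserves and look into the supplier and feed. That costs animals, and isn't proven to save the data.
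4. For rabbits that convert during preparation, I'll test the drugs and fluids and review the feed before preparing others, which might convert too.

Should a high baseline surface after inoculation, I'll exclude that rabbit's galactomannan series and retain its voriconazole levels. I won't subtract the baseline, since a flat trace would then resemble complete suppression. Exclusions will rest on pre-inoculation values and be reported by group. Before analysis, I'll confirm that the remaining untreated rabbits show a rise and that both groups are still large enough.

Later sera from confirmed negatives can still be run together. If everyone is negative at both checks, I'll keep screening next time but hold only a few reserves. I'm booking two assay days ahead of inoculation.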